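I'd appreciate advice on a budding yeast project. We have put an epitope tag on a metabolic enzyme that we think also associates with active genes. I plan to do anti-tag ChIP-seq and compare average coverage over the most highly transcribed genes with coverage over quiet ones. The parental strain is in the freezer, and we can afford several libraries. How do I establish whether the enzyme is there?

Thaw the parental strain, because your most informative control is the same antibody used on untagged cells. At highly transcribed yeast genes, even mock ChIP can exceed input, so your planned comparison could suggest binding without any enzyme present. IgG controls help but can miss such artifacts.

Starting chromatin is a second concern. Its uneven representation mimics polymerase accumulation at some sites in human and mouse cells, and you need to measure whether it affects your gene sets.

Grow both strains identically, and prepare ChIP and input from each with one protocol and similar sequencing depth. Remove duplicates and plot every library separately over active and quiet genes. Then calculate ChIP reads per input read for each gene set and strain.

If input accounts for the rise, report no detectable enrichment beyond it. If input dips while ChIP stays level, suspect a false signal. If ChIP rises more than input, claim occupancy only when that enrichment disappears in the untagged strain or an independent assay confirms it.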